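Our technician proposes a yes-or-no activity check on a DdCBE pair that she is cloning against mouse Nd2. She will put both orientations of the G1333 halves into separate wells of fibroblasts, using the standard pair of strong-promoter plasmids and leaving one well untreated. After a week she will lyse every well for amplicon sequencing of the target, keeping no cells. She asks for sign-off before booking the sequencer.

The plan is sound. Strong expression does cause edits elsewhere in mitochondrial DNA, which matters when cells are kept as a model or assayed for a phenotype. That would call for T2A linkage or a 3′ hammerhead ribozyme, with sequencing of the whole mitochondrial genome. Here every well is lysed, and the only question is whether the target changes. Distant edits do not affect that answer, whereas reduced expression would cost half to two-thirds of her signal. Including both orientations already guards against an unlucky assignment. She should go ahead with the standard plasmids.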